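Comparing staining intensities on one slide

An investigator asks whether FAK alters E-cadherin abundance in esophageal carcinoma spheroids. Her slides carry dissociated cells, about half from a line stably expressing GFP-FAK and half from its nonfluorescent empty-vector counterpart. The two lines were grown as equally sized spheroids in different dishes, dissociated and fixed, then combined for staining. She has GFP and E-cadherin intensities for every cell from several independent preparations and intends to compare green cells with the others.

Reporter-negative cells make a doubtful reference when they have lived alongside expressing cells. Shared junctions, matrix or medium may change them enough to reverse the apparent effect of a transgene. These populations, however, met only after fixation. Neither could influence the other's biology, so the nonfluorescent cells represent an independent control culture and the planned comparison is correct. Sharing a slide also gives both groups the same staining conditions.

The analysis proceeds in the ordinary way. Set the GFP threshold using unmixed samples of each line, outline the cells, and subtract background from their E-cadherin signals. Keep exposure constant and below saturation. For each preparation, calculate the mean intensity of green cells minus the mean intensity of nongreen cells. Average these differences and give a confidence interval, counting preparations as the replicates.

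A value reliably below zero means that the FAK line contains less E-cadherin per cell, and a value above zero means that it contains more. Because the cells were dissociated, the result describes abundance. Locating the protein at junctions would require intact spheroids.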